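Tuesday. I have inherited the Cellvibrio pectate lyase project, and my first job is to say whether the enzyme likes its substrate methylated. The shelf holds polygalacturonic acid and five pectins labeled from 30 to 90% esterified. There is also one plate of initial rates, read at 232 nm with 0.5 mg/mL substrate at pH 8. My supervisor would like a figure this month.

Plotting against those labels could mislead me, since chain length can outweigh methylation and a degraded bottle could look like a favorite. Six substrates are too few to separate the two by regression. I'll measure their methylation, size them by size-exclusion chromatography, and compare only those with similar profiles, buying more if necessary.

That plate also covers just one concentration. Methylation often shifts Km much more than Vmax, so the order might change elsewhere. I'll titrate three similarly long pectins, near 0, 55 and 80% methylation, over 0.01–2 mg/mL and compare Km and Vmax/Km.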